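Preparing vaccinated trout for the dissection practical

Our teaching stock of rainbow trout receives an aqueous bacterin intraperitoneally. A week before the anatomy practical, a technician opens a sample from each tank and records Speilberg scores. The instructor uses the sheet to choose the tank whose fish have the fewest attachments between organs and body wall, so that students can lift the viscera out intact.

Speilberg scores come from opening fish and judging mainly how widely and firmly the organs adhere. They mislead when read as overall vaccine safety, because trout can have pigment or fluid without adhesions. Here adhesions are the entire question, so use the scores as usual.

1. Confirm that tanks were graded against the same 0–6 descriptions, so that scores are comparable.
2. Tabulate each tank's median and range, because grades are ordinal.
3. Choose the lowest-scoring tank, because its viscera should come away most easily.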